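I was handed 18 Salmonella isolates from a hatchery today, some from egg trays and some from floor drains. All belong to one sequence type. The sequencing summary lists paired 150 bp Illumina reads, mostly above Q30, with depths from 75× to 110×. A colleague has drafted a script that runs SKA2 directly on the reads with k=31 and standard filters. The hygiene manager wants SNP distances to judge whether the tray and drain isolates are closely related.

Is there any reason to alter the script? The setting I would question with raw reads is the minimum k-mer count of 5. Below about 30×, real k-mers often fail to reach it, and near 20× most SNPs can vanish from an alignment. With such data I would choose a lower count using `ska cov` and rebuild.

My shallowest isolate, though, is at 75×. Its k-mer coverage is at most 75 × (150−31+1)/150, or 60. The Q20 filter will take some of that, but even if it took half, a typical real k-mer would appear 30 times. Hardly any would fall below five, so requiring a site in both members of a pair costs almost nothing. The default will remove errors and leave the real variation, and I will keep it.

That leaves the ordinary job.

1. I will match each sample name to its two read files in the input list.
2. I will run `ska build` at k=31 with the standard count and quality filters.
3. I will look over the totals from `ska nk`, expecting each to be near the genome size. A large excess would make me suspect contamination.
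4. I will run `ska distance` and read the missing sites alongside the SNP counts.
5. I will label the distance table by sampling location and identify close tray and drain pairs.

My report will give the depth range, k and the count of 5. It will carry the usual note that split k-mers miss SNPs in repeats and those within 15 bases of another variant. If the distances are small and the routine checks pass, I will take them as evidence of close relationship, though they cannot tell the manager which way the bacteria travelled. The script can run as drafted.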